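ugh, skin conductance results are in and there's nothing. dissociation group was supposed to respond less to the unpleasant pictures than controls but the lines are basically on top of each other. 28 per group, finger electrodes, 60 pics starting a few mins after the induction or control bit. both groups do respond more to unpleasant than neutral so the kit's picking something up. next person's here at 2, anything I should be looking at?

My best bet is that the induction wore off, as these often fade within minutes. Your unpleasant versus neutral effect suggests the kit's fine.

- Check each group's before and after dissociation ratings first. If neither rose, the induction needs strengthening. If both did, your control may be inducing it too, as passively watching a neutral video alone in dim light can. If only the induction group rose, plot unpleasant minus neutral for the first 15 to 20 pictures. An early gap that closes suggests fading, though that's exploratory.
- A modest effect could be hiding, since 28 per group only reliably detects about d = 0.75. Log-transform the amplitudes and check the confidence interval, because it may also be a real null.

Run your 2 o'clock as usual, adding a rating after the pictures if ethics allows. For the next study, attach electrodes first, start pictures straight after the induction and top it up between short blocks. If controls rose, try having them read a factual article instead.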